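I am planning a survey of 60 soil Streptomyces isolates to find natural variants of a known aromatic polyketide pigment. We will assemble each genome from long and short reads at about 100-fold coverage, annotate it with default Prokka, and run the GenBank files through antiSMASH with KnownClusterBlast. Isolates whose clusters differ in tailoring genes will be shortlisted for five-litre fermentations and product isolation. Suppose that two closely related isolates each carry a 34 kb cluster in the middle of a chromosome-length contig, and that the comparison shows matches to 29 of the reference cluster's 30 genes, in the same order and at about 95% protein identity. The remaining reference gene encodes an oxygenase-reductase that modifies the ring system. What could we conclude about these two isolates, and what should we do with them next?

It is tempting to call these natural variants lacking a ring modification, but that depends on where the thirtieth gene dropped out: the organism, the assembly, the annotation or the comparison.

An assembly gap is unlikely with long and short reads at 100-fold coverage and a cluster in mid-contig. An unrelated pathway is also unlikely, given 29 genes in order at about 95% identity. The enzyme could have diverged beyond recognition, although that would be surprising among such conserved neighbours.

Annotation is harder to dismiss. Given an annotated GenBank file, antiSMASH normally uses the supplied coding features, and KnownClusterBlast compares their proteins. A gene that Prokka omitted is therefore invisible even if its DNA is intact. By default, Prokka discards coding predictions that overlap predicted RNA genes, so one spurious tRNA call in GC-rich sequence could remove an entire oxygenase-reductase. I can't tell whether that happened here, but agreement between your isolates is no protection, since nearly identical DNA would produce the same error.

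For now, you can conclude only that both carry a close relative of the reference cluster, with no annotated match to that enzyme. Even a real loss from the cluster might leave the pigment unchanged if a copy elsewhere supplies the activity.

I would hold both off the fermentation shortlist until you have searched the reference protein against each whole assembly with tblastn, inspecting the interval between its expected neighbours and any RNA annotation there. An intact reading frame would mean correcting the annotation and treating the isolates as probable producers of the known pigment. A deletion or disruption supported by the reads, with no convincing copy elsewhere, would justify a small culture and LC-MS comparison with the reference pigment, moving to five litres only if the product differs.

My expectation, held with only moderate confidence, is that the gene is present and was missed. The search should settle that in minutes.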